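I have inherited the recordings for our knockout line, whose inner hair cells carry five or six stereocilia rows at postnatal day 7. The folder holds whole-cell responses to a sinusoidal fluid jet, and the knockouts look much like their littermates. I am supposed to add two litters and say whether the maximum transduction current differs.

That match could hide understimulated rows, yet blowing harder might split the bundles before every channel opens. I will stay at an amplitude that keeps them cohesive and deliver two identical bursts with a step toward the tallest row between them, starting near a quarter of peak drive. Dividing the second peak-to-peak response by the first gives my test. A ratio above one, absent without the step, suggests current we have been missing. Support for this is slim, so I will compare ratios in both genotypes before claiming any gain.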